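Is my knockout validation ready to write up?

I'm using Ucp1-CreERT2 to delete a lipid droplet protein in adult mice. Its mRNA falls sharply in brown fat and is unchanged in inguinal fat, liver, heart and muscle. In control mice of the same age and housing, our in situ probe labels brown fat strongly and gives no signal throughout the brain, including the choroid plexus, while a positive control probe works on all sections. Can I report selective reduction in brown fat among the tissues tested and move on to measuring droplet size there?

Yes, your panel supports that statement, and you can start the droplet measurements.

A panel like this can mislead when the driver acts in a small, unsampled structure where the gene also has a job. For Ucp1-CreERT2, the known candidate is the choroid plexus, where limited, qualitative evidence indicates reporter recombination in a small fraction of cells. That would deserve follow-up if you were deleting a gene expressed there and attributing a whole-body effect to fat.

Your sections already show no detectable target expression in the plexus of control mice, with working controls. Recombination in a few of those cells would have no detectable transcript to remove, so I would not breed a reporter cross for this question.

Normalize to stable reference genes, compare with tamoxifen-treated Cre-negative littermates, and show each animal's value. Then write: "Target mRNA was reduced in brown fat but not detectably in inguinal fat, liver, heart or muscle." Include the in situ images, noting that they cover the driver's known choroid plexus activity, and measure the droplets blind to genotype.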